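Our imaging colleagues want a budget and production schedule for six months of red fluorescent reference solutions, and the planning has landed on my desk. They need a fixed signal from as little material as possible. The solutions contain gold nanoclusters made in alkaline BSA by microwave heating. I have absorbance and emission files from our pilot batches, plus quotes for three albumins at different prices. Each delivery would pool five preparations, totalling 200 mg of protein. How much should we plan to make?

The volume depends on quantum yield, so I must settle the template before costing anything. Scaling up from the pilot files could lock in a needlessly dim product.

Purity comes first, since a 96% grade can sacrifice nearly a third of the yield. Paying extra for fat removal won't help by itself, because bound fatty acids make the clusters a little brighter. For use straight from the bottle, I want ≥98% BSA that has not been defatted.

Since they want minimal material, I'll cost the brightest route: ≥98% defatted BSA plus six equivalents of palmitic acid, worth about a quarter over that albumin alone. Each delivery needs 6 × 200 mg × 256/66,400, or 4.6 mg. I can stir that into the freshly made pool as roughly 310 µL of 15 mg/mL ethanol stock.

That gain isn't established across suppliers. Before committing money, I'll compare supplemented and ethanol-only portions of equal age, then calculate volumes from their measured signal.

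The schedule needs frequent small deliveries, too. Refrigerated, undialyzed solutions peak around day four and fade by half within about a month, sooner with defatted albumin.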